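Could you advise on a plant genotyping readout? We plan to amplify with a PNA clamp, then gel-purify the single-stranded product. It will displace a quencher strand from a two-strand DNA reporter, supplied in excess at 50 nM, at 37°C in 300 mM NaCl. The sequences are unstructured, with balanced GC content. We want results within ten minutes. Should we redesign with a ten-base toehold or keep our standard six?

PNA appearing alongside a DNA design rule makes me check what the rule is being applied to. A rule learned on one backbone can carry that backbone's speed into predictions for another. When DNA must displace DNA from a PNA partner under your conditions, the rate keeps climbing through ten toehold bases and only approaches 10⁵ M⁻¹s⁻¹. Such reporters need all ten, and minutes to tens of minutes.

That requires PNA in the duplex being invaded, however. Yours serves only during amplification, and all three reacting strands are DNA.

Keep the six-base toehold. All-DNA displacement typically levels off around there, near 10⁶ M⁻¹s⁻¹, so extra bases would gain little. At 50 nM, expect 90% signal in roughly a minute, and read at ten minutes as planned.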